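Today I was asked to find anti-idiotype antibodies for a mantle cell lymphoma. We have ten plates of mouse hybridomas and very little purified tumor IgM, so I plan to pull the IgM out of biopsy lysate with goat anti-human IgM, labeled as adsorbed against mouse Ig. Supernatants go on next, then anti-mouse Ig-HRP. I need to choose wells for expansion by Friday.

I must add parallel plates developed with protein G-HRP, which sees IgG and ignores IgM. They need a F(ab')2 coat, since protein G would bind whole goat IgG.

Despite its label, my capture serum may grab mouse IgM, probably because the adsorbent was mostly IgG. With anti-mouse Ig alone, a dark well might only mean that the clone makes IgM.

I will favor wells that react with both detectors and go blank without lysate. Evidence is sparse and antisera differ, so I will try irrelevant mouse IgM on our coat alone.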